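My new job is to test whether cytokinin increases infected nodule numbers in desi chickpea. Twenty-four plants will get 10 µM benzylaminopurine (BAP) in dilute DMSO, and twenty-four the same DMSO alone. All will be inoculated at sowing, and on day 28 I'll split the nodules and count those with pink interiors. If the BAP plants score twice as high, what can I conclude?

The obvious objection is a solvent effect, but both groups get equal DMSO. What bothers me more is that a single characteristic defines what I count, in circumstances where nobody has shown it to be exclusive. Anything else bearing it will enter the total under the wrong name. Purchased mice pose this problem when their resident staphylococci share a standard genetic type with an experimental strain: colonisation can look successful even where it has failed.

Pinkness is my typing test, and BAP supplies the second population, because it induces pseudonodules that hold no rhizobia. These would swell only the treated count. A doubling could therefore mean stimulation, no change or even concealed inhibition. I can't correct for it, since the error in plants given both BAP and bacteria hasn't been measured.

By three to four weeks, chickpea pseudonodules can be pink inside, with vascular bundles around the edge just like true nodules, so I could claim only more pink structures. To claim infection, I'll section through the centres, pink ones included, at 100 µm in 3% agarose, and stain with 0.05% toluidine blue at pH 4.4. Uninoculated BAP plants will provide my negative reference and the inoculated controls my positive one. Large central cells with dark purple contents will count as infected, and several sections showing only smaller cells with unstained interiors as uninfected.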